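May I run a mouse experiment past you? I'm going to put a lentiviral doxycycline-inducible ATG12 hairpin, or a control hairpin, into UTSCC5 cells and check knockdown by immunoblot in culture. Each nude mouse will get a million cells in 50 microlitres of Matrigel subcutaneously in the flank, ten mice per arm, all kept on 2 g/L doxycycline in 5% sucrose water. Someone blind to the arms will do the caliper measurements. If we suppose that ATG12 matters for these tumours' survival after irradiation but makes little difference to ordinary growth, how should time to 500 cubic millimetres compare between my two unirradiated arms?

Suppose the two growth curves overlap, the immunoblot looks convincing, and the conclusion drawn from them is nevertheless wrong. The step those controls cannot see is knockdown inside the tumour. Poor doxycycline delivery, silencing of the cassette or outgrowth of weakly expressing cells could restore ATG12, and the curves would then match whether or not growth needed it. However, 2 g/L in sucrose water is a standard, generally effective dose, and under the stated assumption there is little selection for escape before irradiation. Partial loss is plausible, but wholesale failure is unlikely, and neither would change the predicted growth.

Doxycycline itself can inhibit mitochondrial translation and slow tumours, which might make cells more dependent on autophagy. Both arms receive it, so its general effect cancels. Only a substantial interaction with ATG12 loss would separate them, and nothing given suggests one. Hypoxic tumour regions could similarly need autophagy, but a large effect on volume would contradict the premise that ordinary growth is little affected.

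Time to 500 cubic millimetres should therefore be about the same in the two unirradiated arms, with overlapping distributions and no consistent delay from the ATG12 hairpin. The proposed role would emerge after irradiation, as longer regrowth delay in knockdown tumours. Immunoblotting harvested tumours for the ATG12–ATG5 conjugate, allowing for signal from mouse stroma, would confirm that the similar growth occurred with knockdown maintained.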